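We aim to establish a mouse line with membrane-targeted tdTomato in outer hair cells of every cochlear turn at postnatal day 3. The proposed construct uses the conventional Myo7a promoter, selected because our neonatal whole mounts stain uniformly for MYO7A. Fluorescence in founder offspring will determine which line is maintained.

We will substitute a CAG, floxed-stop, tdTomato, polyA construct crossed to Gfi1-Cre. The Myo7a promoter follows only the canonical isoform, making it strong in inner hair cells, faint in apical outer hair cells and essentially inactive in basal ones. Antibody staining there probably reflects another start site, so screening more founders is unlikely to help.

The substitute also needs validation. On day 3, we will measure positive fractions and tdTomato-to-MYO6 ratios for each hair cell type and turn at matched settings. Acceptance requires consistent outer hair cell labeling, including the base.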